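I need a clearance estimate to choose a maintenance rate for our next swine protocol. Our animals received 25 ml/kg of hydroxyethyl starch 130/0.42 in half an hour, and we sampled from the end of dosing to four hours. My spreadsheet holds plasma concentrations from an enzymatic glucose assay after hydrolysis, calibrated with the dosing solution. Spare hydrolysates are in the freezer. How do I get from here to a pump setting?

The natural first move is to divide dose by the area under your existing curve, but that would overestimate clearance. Your assay detects only unsubstituted glucose, and the starch remaining in blood has proportionally less of it than the dosing solution. Most of this change develops during dosing, so relying on early points or normalizing to the peak will not rescue the estimate.

Thaw the sample and standard hydrolysates and measure total glucose with o-toluidine. Verify that both assays agree on ice-cold blank plasma spiked with dosing solution and worked up immediately. Your first post-dose sample cannot serve that purpose.

Refit using o-toluidine concentrations throughout. They will probably be about 15–30% higher across the whole sampling window, raising the observed area similarly. Support for that range is limited, so do not simply multiply your spreadsheet by it.

Then calculate clearance as dose divided by total area, including the infusion period and extrapolated tail. Multiply clearance by your target concentration, and divide by the solution's HES concentration to get a starting pump rate. Four hours may define the tail poorly, so check the levels you achieve with o-toluidine.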